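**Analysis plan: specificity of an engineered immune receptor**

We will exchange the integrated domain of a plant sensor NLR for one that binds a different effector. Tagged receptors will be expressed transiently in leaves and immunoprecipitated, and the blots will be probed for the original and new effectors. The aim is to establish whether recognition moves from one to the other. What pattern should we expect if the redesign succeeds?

**Expected result.** The new effector should activate the chimera and the original should not, but both may give bands. In *Nicotiana benthamiana*, AVR-PikD co-precipitates with the Pikm-1/OsHIPP43 chimera without activating it or detectably binding the purified replacement domain. It also associates with Pikm-1 lacking its integrated domain. Our receptor may differ, so we will include a domain-deleted version from the first experiment.

**Association.** Both effectors will be tested at matched inputs against wild-type, chimeric and deleted receptors, plus an unrelated bait bearing the same tag. An original-effector band with the unrelated bait will indicate background. Otherwise, similar chimera and deletion bands will mean that the remaining receptor suffices. A stronger or sole chimera band will point to the new domain or a misfolded deletion.

**Primary endpoint.** We will score cell death with the helper against no-effector controls, confirm that the original effector activates the wild type, and read the scores alongside purified-domain binding.

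**Decision rule.** Activation by the new effector alone will count as a switch, whether or not the old band remains.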